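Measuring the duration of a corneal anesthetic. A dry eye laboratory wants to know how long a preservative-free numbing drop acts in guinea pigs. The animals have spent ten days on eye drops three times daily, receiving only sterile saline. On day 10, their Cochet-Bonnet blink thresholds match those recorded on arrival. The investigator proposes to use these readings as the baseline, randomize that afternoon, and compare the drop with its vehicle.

A day 10 baseline misleads when guinea pigs are receiving 0.2% benzalkonium chloride plus scopolamine. Their corneas are then injured and nearly numb, yet become hypersensitive by about day 21 under continued dosing, so the baseline must wait. These animals have received only saline, and their thresholds are stable. There is no injury phase to wait out.

Proceed as proposed. Randomize, give the drop or vehicle, and at fixed intervals record the longest filament that provokes blinking on two of three touches. Report how long sensitivity stays below that of the vehicle group.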